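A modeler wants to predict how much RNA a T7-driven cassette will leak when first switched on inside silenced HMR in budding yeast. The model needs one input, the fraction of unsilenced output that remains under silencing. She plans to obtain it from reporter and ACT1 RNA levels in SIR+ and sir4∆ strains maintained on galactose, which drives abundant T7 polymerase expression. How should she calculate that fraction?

Let U be reporter/ACT1 in sir4∆ cells. Silencing leaves a fraction f, so SIR+ cells give S = fU, and f = S/U.

However, f depends on how the cells are grown, for reasons still unexplained. Two hours after induction it is about 1/200, while in continuous galactose it is about 1/2.5. Her planned cultures would therefore overstate early leakage roughly eightyfold, and could substitute only if both regimes agreed.

She should grow both strains in raffinose, add galactose to 2%, confirm that U is strong at two hours, and enter that S/U, labeled with its time.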